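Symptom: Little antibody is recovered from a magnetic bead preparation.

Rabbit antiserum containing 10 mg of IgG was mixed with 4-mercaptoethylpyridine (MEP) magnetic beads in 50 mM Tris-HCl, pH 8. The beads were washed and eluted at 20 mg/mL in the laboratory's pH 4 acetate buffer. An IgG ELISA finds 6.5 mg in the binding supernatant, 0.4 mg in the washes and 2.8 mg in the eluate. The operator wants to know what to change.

Numbers like these arise when the beads capture only part of the antibody offered, often because there is too much serum for the amount of adsorbent.

A small yield can also come from incomplete elution. At around 20 mg/mL, MEP beads can retain most of their antibody in 50 mM acetate, and moving to 0.5 M can help more than lowering the pH, although purity suffers. That problem shows up as antibody missing from all the liquid fractions. Here, nearly everything is accounted for. The beads held 10 − 6.5 − 0.4 = 3.1 mg and gave back 2.8 mg, or about 90%.

Keep the eluent and troubleshoot capture as usual.

1. Confirm that the mixture of serum and beads is at pH 8 and has no added salt.
2. Keep the beads fully suspended during binding.
3. Try more beads per volume of serum, and choose a ratio that leaves little IgG in the supernatant.

MEP elution behavior differs among laboratories, so repeat the mass balance at the new loading. Scale the eluent volume with the bead mass.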